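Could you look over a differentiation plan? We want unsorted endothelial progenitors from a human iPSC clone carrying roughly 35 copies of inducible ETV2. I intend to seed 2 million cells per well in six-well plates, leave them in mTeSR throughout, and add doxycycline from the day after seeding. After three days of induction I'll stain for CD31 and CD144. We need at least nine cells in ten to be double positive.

Your double-positive fraction is the share of surviving cells that have converted, and it depends on the medium in which they receive doxycycline. In mTeSR, expect about 80%, which misses your target. Nearly confluent high-copy cells induced in plain DMEM/F12 exceed 95%.

Keep your seeding density, using Matrigel and mTeSR with 10 µM Y-27632. A day later, rinse and change to plain DMEM/F12 containing 1 µg/mL doxycycline and no serum or growth factors. Insulin lowers purity in this medium, so don't substitute Advanced DMEM/F12, which contains it. Feed each day and collect with Accutase at 72 hours.

You will lose cells along the way. Replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, feed the following day, and harvest after two days.

On this clone's first run, induce a well in mTeSR too, and count live double-positive cells from each medium on day three. If plain medium comes close to 95%, make it your routine and seed enough wells to cover your needs.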